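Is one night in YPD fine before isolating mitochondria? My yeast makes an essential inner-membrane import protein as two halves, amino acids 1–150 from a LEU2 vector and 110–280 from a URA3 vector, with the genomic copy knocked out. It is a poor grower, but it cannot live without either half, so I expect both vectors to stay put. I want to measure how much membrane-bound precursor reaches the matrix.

No, keep it without leucine and uracil at every stage, including that night. Your halves share about forty codons, so recombination could rebuild the intact gene and make one vector expendable. Those cells grow faster and would mask the import defect. Full-length protein can emerge overnight in rich medium, whereas unbroken double selection can keep it undetectable. The evidence for this is limited, and selection may miss some recombinants, so blot each preparation beside a full-length control with antibodies recognising both halves. Discard any showing the intact protein.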